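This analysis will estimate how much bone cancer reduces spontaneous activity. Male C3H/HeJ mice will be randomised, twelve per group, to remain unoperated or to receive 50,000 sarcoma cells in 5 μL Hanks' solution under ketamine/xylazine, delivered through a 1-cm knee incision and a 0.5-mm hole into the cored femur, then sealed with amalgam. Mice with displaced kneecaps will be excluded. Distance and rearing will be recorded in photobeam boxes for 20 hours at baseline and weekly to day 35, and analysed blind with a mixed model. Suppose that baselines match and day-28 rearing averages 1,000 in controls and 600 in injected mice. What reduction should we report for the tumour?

Your injected mice experience both an operation and a tumour, while the controls experience neither, so the question is how much of the operation a mouse still feels on day 28. The anaesthetic clears within about a day. The incision and drilled knee then hurt, particularly when she or he loads the hind legs to rear, but that should ease over one to three weeks. The small hole is plugged, and you are excluding displaced kneecaps, the main cause of lasting mechanical trouble. Meanwhile, the sarcoma is eroding bone and sensitising nerves, so by week four each rear loads a diseased femur.

For surgery to explain even half the gap, it would still have to cost about 200 rears a session after a month, which is unlikely. A residual deficit of 5% would only move the tumour estimate to about 37%. Your weekly records offer a check, since surgical effects should peak early and fade while tumour effects grow.

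I would report about a 40% reduction in day-28 rearing, with the model's confidence interval, stated as relative to unoperated controls and reasonably attributed to the tumour. Calculate distance separately. The first week or two would need a sham group before you could attribute those deficits to cancer.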